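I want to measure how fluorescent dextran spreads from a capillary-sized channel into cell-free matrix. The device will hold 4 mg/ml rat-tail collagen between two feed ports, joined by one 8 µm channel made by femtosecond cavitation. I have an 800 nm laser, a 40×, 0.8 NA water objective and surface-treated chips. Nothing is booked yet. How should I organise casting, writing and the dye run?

Your measurement assumes that a passage stays open after the thing that opened it has gone. With cavitation, that depends on the state of the surrounding solid at the time of writing. A newly gelled one can close back in as the bubble shrinks, most likely because its network is still too weak.

Dextran could hide such a failure, since it also moves through intact collagen. If you cast and wrote in one sitting, you could lose the channel, still see dye spreading from the ports, and fit a transport coefficient to a source geometry that doesn't exist.

Spread the job over two days, because this collagen sets before it is fit for cavitation. On the first, cast it, set it thermally and leave it hydrated for about 24 hours, an age at which it retains channels of your size. On the second, start at 1.2–1.4 W and adjust the scan speed in an equally old spare gel to find the cavitation dose at your depth. Write the channel and wait out the bubbles, which may take two hours. Measure the bore by confocal reflectance, and start the dextran only after 0.5 µm beads have travelled from port to port.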